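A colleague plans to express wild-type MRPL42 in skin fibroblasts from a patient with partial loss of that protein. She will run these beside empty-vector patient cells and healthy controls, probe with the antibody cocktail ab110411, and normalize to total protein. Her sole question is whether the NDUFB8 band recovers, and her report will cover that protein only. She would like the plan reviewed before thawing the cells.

The plan is sound as written. This cocktail does mislead in MRPL42-deficient fibroblasts when someone uses it to judge complex IV. Its only marker for that complex, MT-CO2, looks normal in these cells despite low enzyme activity, and it stays unchanged when MRPL42 is restored. Anyone asking which complexes are deficient would therefore need a COX4 blot and an activity assay too.

Her question, however, concerns NDUFB8 alone. The cocktail detects that protein directly and shows both its fall in patient cells and its recovery once MRPL42 is supplied. Since she is making no claim about complex IV, further measurements of that complex would not alter her answer.

She should load amounts that keep NDUFB8 within the linear range, divide each signal by the total protein in its lane, and express both sets of patient cells relative to the healthy controls. Comparing the restored cells with the empty-vector cells then tells her how far the band has recovered. She can thaw the cells and proceed with the cocktail alone.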